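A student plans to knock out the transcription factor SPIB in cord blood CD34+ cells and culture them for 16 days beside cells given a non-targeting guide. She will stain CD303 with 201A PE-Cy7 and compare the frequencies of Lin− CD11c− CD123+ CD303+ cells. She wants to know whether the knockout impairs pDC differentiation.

Question 1: How could her comparison miss a real defect?

Answer: With inadequate blocking, the gate admits CD123-intermediate cells whose CD303 signal is mostly nonspecific. If the knockout shifted cells from high to intermediate CD123, the total could look unchanged.

Question 2: Which controls would expose this?

Answer: For each genotype, she should compare CD303 within each CD123 population after no block, her regular block, human IgG, TruStain FcX, and IgG plus TruStain. The pair (2.5 µL apiece in 50 µL total, 15 minutes at room temperature, left in during staining) virtually erases the false signal without dimming CD123-high cells. Stubborn intermediate staining warrants IgG plus monocyte blocker and a CLEC4C mRNA check on sorted cells.

Question 3: What should she count if only the intermediate cells dim?

Answer: CD123-high cells retaining CD303 are a starting point, though this definition still needs validation and drops a few TLR9-responsive cells and likely precursors. She should give both genotypes the block that worked, score the dimmed cells as CD303-negative, and then judge the knockout.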